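Dear student,

A separation cannot tell apart two substances that agree in the property it sorts by.

People studying reverse transcriptase measure its jumps to a new template by the length of the DNA made. But it also jumps to spare copies of the original template, giving similar lengths, so the gel overstates the intended reaction.

Dairy chemists follow whey proteins by when they leave a column. After treatment with a cross-linking enzyme, the peaks can hold up while the proteins dwindle, probably because linked products leave at the same time. In each case, the expected substance gets too much credit.

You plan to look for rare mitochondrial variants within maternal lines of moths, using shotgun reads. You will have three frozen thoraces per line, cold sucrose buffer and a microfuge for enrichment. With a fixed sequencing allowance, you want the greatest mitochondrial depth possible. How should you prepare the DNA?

Your sorting property will be settling speed, so a pellet is your band or peak, and nuclear material is what can share it. Assume purity, and you will overestimate your depth and miss rare variants. Correcting the figures afterwards, as one might for a gel, won't restore those reads.

Moth thorax leaves much nuclear DNA in suspension at 1,000 × g. What comes down next at 6,000 × g is no better than unfractionated tissue, so use that spin for cleaning and collect mitochondria from its supernatant at 13,000 × g. Run all three spins for 10 minutes at 4 °C. On spare moths, first try middle forces from 2,000 to 8,000 × g, and keep whichever gives the highest final mitochondrial-to-nuclear qPCR ratio with enough DNA for a library.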